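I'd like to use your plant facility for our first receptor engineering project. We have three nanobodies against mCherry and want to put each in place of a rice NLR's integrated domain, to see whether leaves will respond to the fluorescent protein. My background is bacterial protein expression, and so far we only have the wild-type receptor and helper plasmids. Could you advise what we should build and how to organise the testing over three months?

I would build all three nanobody swaps and test them by agroinfiltration in Nicotiana benthamiana. Assuming your pair is Pik-1/Pik-2, follow the domain boundaries of the Pikobody design.

1. In weeks 1 to 4, clone the tagged swaps, a control receptor with the integrated domain deleted, helper, cytosolic mCherry and GFP into binary vectors and transform Agrobacterium GV3101. Obtain the matching effector or a published Pikobody as a positive control. Arrange space, training and containment approval now, and sow weekly, since plants take four to five weeks.

2. In weeks 5 to 7, test each receptor plus helper with mCherry, GFP or empty vector. Include mCherry alone and the positive control. Start at an OD600 of 0.3 per strain, use six plants and score cell death at days three to five. Sample at day two for western blots.

3. In weeks 8 to 12, repeat promising combinations three times, including a control without helper, and redesign failures. If you add co-immunoprecipitation, run the domain-deleted control alongside. The original effector may still come down through the rest of the receptor without activating it, so judge the specificity switch by cell death.

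Death without mCherry means autoactivity, which is common, so try lower expression, different junctions or another helper allele. For silent receptors, check mCherry fluorescence and receptor accumulation first. Nanobodies that work in the bacterial periplasm can fold poorly in the cytosol, so a stabilised framework is a good fallback. One specific responder would be a good result in three months.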